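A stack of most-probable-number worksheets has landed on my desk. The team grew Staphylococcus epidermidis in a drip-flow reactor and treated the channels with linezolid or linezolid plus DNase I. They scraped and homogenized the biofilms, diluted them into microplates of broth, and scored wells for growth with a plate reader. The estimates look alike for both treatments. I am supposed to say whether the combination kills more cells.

Comparing the log estimates directly is where nearly anyone would start. Yet a well turns cloudy whether it receives one cell or twenty stuck together. DNase could fragment aggregates that homogenization missed, letting fewer survivors seed just as many wells.

I will request enzyme-only and vehicle channels, looking for a rise without linezolid, and inspect each suspension before dilution. If aggregation is uneven, we will remove the drug and mildly sonicate all arms until estimates plateau and particles look alike, confirming that dispersed cells survive this. Until then, I cannot rule extra killing in or out.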